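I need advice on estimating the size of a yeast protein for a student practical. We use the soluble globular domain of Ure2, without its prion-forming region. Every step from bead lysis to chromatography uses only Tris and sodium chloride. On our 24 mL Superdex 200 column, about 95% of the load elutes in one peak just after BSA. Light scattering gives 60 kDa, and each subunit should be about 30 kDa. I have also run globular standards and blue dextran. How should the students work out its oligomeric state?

Ordinary calibration will serve, and your data indicate a dimer. A peak beside BSA can mislead when detergent-treated prion aggregates are run in buffer lacking detergent. Large particles then seem to stay on the matrix until micelles release them, and the detector may mainly weigh those micelles. Reports are mixed, so anyone with that kind of sample should check it by sedimentation. Your soluble domain has seen only Tris and salt, which leaves no micelles to cause either effect.

Have the students proceed as follows.

1. Take the void volume, V0, from blue dextran, and use the bed volume as Vt.
2. Calculate Kav = (Ve − V0) / (Vt − V0) for each standard, where Ve is its elution volume.
3. Fit Kav against log mass and read off the domain's apparent mass, remembering that shape affects it somewhat.
4. Compare this with the scattering mass, which should be level across the peak.
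5. Divide by the subunit mass.

Since 60/30 is two, they can report a dimer in this buffer at the concentration tested.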